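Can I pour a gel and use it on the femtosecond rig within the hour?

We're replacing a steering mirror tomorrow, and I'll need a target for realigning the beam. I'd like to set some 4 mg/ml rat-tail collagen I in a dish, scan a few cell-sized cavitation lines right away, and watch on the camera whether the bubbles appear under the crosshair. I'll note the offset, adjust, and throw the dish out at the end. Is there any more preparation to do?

No, that will do the job.

The time to worry about newly set collagen is when you want to perfuse or seed what you write. At this concentration of rat-tail collagen, cell-sized channels made right after gelling close up as the bubbles collapse, which is why people making devices keep their gels hydrated for 24 hours beforehand.

Your measurement, though, is the position at which a bubble appears, and the dish is going in the bin afterwards. You have that position as soon as the camera catches it. Nothing you record depends on a lumen remaining, so holding the gel overnight would add nothing to the alignment. Expect the lines to close behind the beam, and don't take that as a sign that the new mirror is badly seated.

Pour the dish tomorrow and add a little buffer once it has set. Focus inside the gel, bring the dose up until you see bubbles, and measure their offset from the crosshair. Adjust, move to an untouched patch, and repeat until they appear where you aim.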